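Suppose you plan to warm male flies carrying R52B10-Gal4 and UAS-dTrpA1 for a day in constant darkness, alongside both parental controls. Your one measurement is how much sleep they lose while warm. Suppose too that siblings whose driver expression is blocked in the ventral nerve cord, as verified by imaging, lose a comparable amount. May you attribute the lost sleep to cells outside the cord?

You may. Let us recall when an attribution like this goes wrong. A driver can label both brain and cord, and its effects need not all come from the same place. There is a sleep-promoting driver for which males in constant darkness sleep extra during activation and less than controls afterward. Add tsh-Gal80, which represses Gal4 in the cord, and the extra sleep stays while the later drop disappears. Anyone who called that drop a homeostatic rebound would be crediting the brain with something that requires other cells. Parental controls would give no warning, because they lack activation everywhere.

Now look at our case. We are asking only about the warm day, and we already have the comparison that matters. R52B10 males lose comparable sleep with and without tsh-Gal80, so cord expression is not needed for that loss. We are making no claim about recovery.

So do the ordinary analysis. Subtract each fly's baseline sleep from its warm-day sleep, compare that change with both parental controls, and assign the loss to cells outside the cord.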